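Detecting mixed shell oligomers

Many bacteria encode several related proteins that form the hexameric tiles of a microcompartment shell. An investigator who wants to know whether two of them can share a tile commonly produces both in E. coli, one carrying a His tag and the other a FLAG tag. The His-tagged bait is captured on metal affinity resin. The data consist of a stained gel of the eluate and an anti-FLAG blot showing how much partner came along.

The strength of that FLAG band depends on where the tags sit, so placement must be settled experimentally for each new pair.

1. Produce each subunit separately with a short tag at either terminus. Note fragments and insolubility, but retain insoluble subunits, which a partner may rescue.
2. Co-express the four possible combinations of tag positions under identical conditions. This step matters most, because behaviour alone does not reliably predict behaviour together.
3. In parallel, co-express His-tagged and FLAG-tagged copies of the bait as a benchmark for efficient mixing.
4. Adopt the combination with abundant, undegraded bait and the greatest partner signal. An eluate lacking bait is uninformative.

Simply tagging both C-termini suits Synechocystis CcmK1 and CcmK2, yet underreports association between CcmK3 and CcmK4. CcmK4 tagged at that end shows multiple bands suggestive of proteolysis, and same-end tags can turn an intense partner band into a faint one. For this pair, combine N-terminal His on CcmK4 with C-terminal FLAG on CcmK3. The effect is known from qualitative blots and its mechanism is unsettled, so opposite ends should not be assumed best for other proteins.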